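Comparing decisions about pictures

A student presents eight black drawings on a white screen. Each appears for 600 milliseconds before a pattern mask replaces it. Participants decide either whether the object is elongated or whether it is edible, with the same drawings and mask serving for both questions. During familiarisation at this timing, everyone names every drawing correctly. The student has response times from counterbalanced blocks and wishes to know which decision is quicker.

A shared mask can distort such comparisons when it makes certain pictures disappear and those pictures share an answer. Seeing nothing then helps with one question. Here, however, every drawing is nameable at the experimental timing, so participants are not guessing about unseen pictures, and there is no need to adjust drawings individually.

The ordinary analysis applies. Calculate each participant's mean correct response time for each question, take the difference, and report the average difference with a paired confidence interval. Present error rates alongside it to show whether speed was traded for accuracy.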